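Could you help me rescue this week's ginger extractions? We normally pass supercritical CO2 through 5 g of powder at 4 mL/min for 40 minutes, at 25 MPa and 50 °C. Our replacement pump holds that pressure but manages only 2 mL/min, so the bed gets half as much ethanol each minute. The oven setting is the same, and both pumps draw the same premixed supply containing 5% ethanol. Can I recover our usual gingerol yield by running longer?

Most people would double the time, and that is right here. It becomes unreliable when the fluid itself weakens, as with a lower ethanol percentage. Yield may then plateau lower or slowly catch up. Published results go both ways, so that fluid needs its own curve and plateau estimate.

Your premixed supply fixes the percentage, and pressure and temperature are unchanged. Match solvent per gram: new time = 40 × 4/2 = 80 minutes. Longer contact may let you finish sooner. Check the first extract against your usual yield, then carry on.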